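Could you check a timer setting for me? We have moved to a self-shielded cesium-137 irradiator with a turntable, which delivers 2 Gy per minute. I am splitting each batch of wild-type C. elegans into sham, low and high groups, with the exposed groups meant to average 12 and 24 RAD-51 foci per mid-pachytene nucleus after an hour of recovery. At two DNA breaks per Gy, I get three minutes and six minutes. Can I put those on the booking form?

Plan on about 5 and 13.5 minutes instead. Your calculation treats each predicted break as a visible focus, which overstates induction about threefold. The gain at one hour is nearer 0.7 foci per Gy, giving totals of roughly 12 at 10 Gy and 25 at 30 Gy.

1. Calculate Gy ≈ (desired foci − 5) / 0.7. Your groups need about 10 and 27 Gy. Divide by your dose rate to get minutes.
2. Test this on your machine, because the relationship comes from one laboratory and others have had mixed results. Give 0, 10, 20, 30 and 45 Gy to adults 22 to 24 hours past L4, then fix after an hour.
3. Count non-apoptotic mid-pachytene nuclei in deconvolved stacks at 0.2 micrometer spacing, using at least six gonads per dose over two biological replicates.
4. Read both settings off your curve and verify them with fresh worms.

Avoid adding a half-hour group just for contrast. At 60 Gy, foci lose their usual preference for chromosome arms, so your groups would differ in position as well as number.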